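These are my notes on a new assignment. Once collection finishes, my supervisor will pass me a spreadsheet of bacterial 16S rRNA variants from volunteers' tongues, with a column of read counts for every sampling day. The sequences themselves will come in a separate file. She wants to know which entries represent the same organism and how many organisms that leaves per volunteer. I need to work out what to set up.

My first instinct is to group entries that move together, since a genome often has several slightly different copies of this gene. But movement can't settle it. On human tongues, variants as distant as Haemophilus and Neisseria, which belong to different families, are among those that travel in near lockstep. Grouping such a pair would very likely cost me an organism.

What I need most, then, is a collection of whole genomes. A database with one representative sequence per species would conceal the very copies I'm looking for.

I'll still calculate correlations, one volunteer at a time and on both counts and proportions, to get a list of pairs worth examining. I'll name the members using the Human Oral Microbiome Database. Then I'll BLAST each against genomes of both assigned taxa and their close relatives, noting its best full-length hit in each genome.

Suppose each fits its own taxon well and the other's badly. My yardstick is the agreement among copies inside those genomes, usually around 99%, so a cross-match below roughly 90% is plainly bad. I'll count two organisms and mention that they covary, without offering a reason.

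Suppose instead that one genome has both. That doesn't prove my volunteer's strain does, so I'll plot their read ratio by date. If the genome has three copies of one and one of the other, I want reads near three to one throughout before making a provisional merge. If the ratio wanders beyond counting and technical noise, or either is plentiful without its partner, I'll keep two entries.

Finally, the sequences could be close with no genome containing both. The strain might never have been sequenced, and draft assemblies often collapse copies, so I'll call that pair unresolved.

I'll give my supervisor counts with the unresolved pairs combined and separated, and request isolate sequencing for any pair on which her conclusion hinges.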